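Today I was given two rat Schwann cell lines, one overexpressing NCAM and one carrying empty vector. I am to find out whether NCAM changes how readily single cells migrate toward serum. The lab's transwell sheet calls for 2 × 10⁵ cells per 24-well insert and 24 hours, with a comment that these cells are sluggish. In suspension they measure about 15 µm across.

NCAM sticks cells to each other, so I should work out how close together they will sit. Coverage is cell number times footprint divided by membrane area. Each cell occupies about 177 µm² and the membrane is 0.33 cm², so the sheet's dose covers everything before any spreading. However well I dissociate them, they will have a whole day to reattach to one another. The NCAM cells could stay on top and score as slow even if they are faster alone.

The change that matters most is to seed thinly and stop early, sluggish or not. Here is my plan.

1. I will seed 2 × 10⁴ cells per insert, about 10% coverage, and keep parallel inserts at 2 × 10⁵ to measure migration under crowding.
2. I will pilot both lines, since the vector cells cannot tell me whether the NCAM cells clump. My starting guesses are 4, 8 and 16 hours, provided these fall below the doubling time.
3. Before swabbing, I will examine the upper surfaces. I want the earliest countable time at which both sparse lines remain mostly single.
4. If few cells cross, I will count whole membranes and use more inserts before raising the dose or duration.
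5. I will calculate NCAM ÷ vector for each density and time, comparing densities only at matched times. Similar ratios would argue against a crowding effect. If the ratio shifts or crosses one, I will report both unpooled and use the sparse value for individual motility.
6. I will check stickiness by shaking single cells in a nonadhesive dish at about 80 rpm for 15 minutes, then counting clusters of more than ten cells.
7. Because NCAM can be shed, I will put each line's conditioned medium beneath parental cells. Soluble and surface protein might act in opposite directions.

I should not assume a reversal. The evidence for it is thin, and adhesion is its likely cause rather than a proven one. My two densities will show whether crowding matters here.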